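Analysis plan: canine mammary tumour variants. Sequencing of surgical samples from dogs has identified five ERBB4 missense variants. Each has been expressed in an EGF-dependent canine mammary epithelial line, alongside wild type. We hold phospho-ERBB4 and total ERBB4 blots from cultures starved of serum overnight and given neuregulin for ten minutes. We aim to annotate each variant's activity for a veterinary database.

Variants matching wild type will be entered as undetermined, because activating variants can look normal after this brief stimulation. We will remeasure under the prolonged deprivation used to test growth: EGF-free medium, serum retained, with and without continuous neuregulin. Eight days suits human MCF10A cells but may not transfer, so we will choose the duration from a time course comparing wild type with a known activating variant. Phospho/total ERBB4 reproducibly above wild type in the same condition will count as activating. Negatives are uninformative unless the known variant separates.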